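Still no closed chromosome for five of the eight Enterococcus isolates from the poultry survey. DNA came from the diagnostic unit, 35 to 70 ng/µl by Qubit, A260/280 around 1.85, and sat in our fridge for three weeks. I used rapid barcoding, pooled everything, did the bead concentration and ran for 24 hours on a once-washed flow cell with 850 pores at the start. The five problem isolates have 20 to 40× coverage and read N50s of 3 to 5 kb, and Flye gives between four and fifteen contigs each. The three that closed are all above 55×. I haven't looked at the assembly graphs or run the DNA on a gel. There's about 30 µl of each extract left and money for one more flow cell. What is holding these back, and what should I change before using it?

Read length is the likeliest limit, with modest coverage making it worse. Enterococci carry several rRNA operons of about 5 to 6 kb, and often many insertion sequences. With an N50 of 3 to 5 kb at 20 to 40×, few reads span the longer repeats. More depth may close some, as your three successes suggest, but longer reads are the safer investment.

Ask the diagnostic unit what the DNA was eluted in. More than about 2 µl of Qiagen EZ1 buffer per reaction may inhibit rapid barcoding, which could contribute to your low coverage. If they used it, see whether the five needed the largest extract volumes. The limit is uncertain, especially with newer kits, and 2 µl gives you only 70 to 140 ng, so exchange the buffer with 1× beads, elute in about 20 µl of water and requantify.

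Do two cheap checks before using the flow cell. Open the Flye graphs in Bandage, because contigs joined through shared repeats need longer reads, dead ends suggest thin coverage, and separate circles may simply be plasmids. Then run about 100 ng of each extract on a 0.7% gel, including one that closed.

- If the DNA is mostly above 20 kb, reuse it. Give it one bead cleanup as above, mix gently and repeat rapid barcoding with 200 ng per isolate, keeping to the incubation times. Five isolates on a fresh flow cell should give ample depth.
- If it smears mostly below 10 kb, re-extract. Diagnostic extraction often shears DNA and is a likelier culprit than three weeks in the fridge. Ask for the cultures, and use lysozyme plus mutanolysin followed by proteinase K and a gentle high molecular weight prep, without bead beating.
- If cultures are unavailable, use native ligation barcoding, which avoids further fragmentation. You have roughly 1 to 2 µg of each, enough for the usual 400 ng input, although harsh size selection could leave too little.

I would re-extract unless the gel looks convincingly good. Aim for an N50 above 10 kb and about 100×, or 300 Mb per isolate. Check read lengths in the first hour, and stop once you have enough, so the flow cell can be washed for another attempt.

Combine old and new reads, use Filtlong to keep the best 80 to 100×, and rerun Flye. Try Autocycler for any holdouts, and keep the unfiltered reads for recovering small plasmids.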